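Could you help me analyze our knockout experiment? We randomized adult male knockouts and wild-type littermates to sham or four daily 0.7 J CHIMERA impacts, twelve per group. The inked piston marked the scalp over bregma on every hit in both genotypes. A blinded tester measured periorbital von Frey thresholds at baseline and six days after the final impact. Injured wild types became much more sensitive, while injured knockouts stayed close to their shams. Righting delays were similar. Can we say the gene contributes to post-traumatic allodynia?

You can if the usual interaction test supports it. Delayed righting with near-sham thresholds can arise when hits land a few millimeters ahead of bregma, and that could mimic protection if one genotype sat differently in the holder. Your ink marks put both genotypes over bregma, so go ahead with the standard factorial analysis.

1. Calculate one threshold per mouse at each time point, using the same scoring rule throughout. Apply only the exclusions you set beforehand.

2. Plot individual values for all four groups. Look at baselines and shams for a genotype difference in ordinary touch sensitivity, and note any values at the filament limits.

3. Fit day-six threshold = intercept + baseline + genotype + injury + genotype × injury. Account for litter or cohort if the design calls for it.

4. Inspect the residuals. If their spread grows with the mean, use log thresholds. If many readings reach the cutoff, use a model for censored data.

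5. Estimate sham minus injured within each genotype. Then report the wild-type drop minus the knockout drop, with its 95% confidence interval. This contrast matters most, because significance in one genotype and its absence in the other does not show that they differ.

6. Summarize righting separately, treating the four days as repeated measures. It describes loss of consciousness and helps readers compare the acute responses.

If the interval shows a smaller drop in knockouts, conclude that losing the gene reduces injury-induced periorbital hypersensitivity in males at day six. If it spans both zero and a meaningful difference, report the result as inconclusive. You have no reason to reposition the animals or add another impact group.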